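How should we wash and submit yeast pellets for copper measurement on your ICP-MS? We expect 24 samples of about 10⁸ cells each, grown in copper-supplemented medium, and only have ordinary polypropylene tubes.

Ordinary polypropylene is usually fine for copper, and 10⁸ cells should give ample signal. The main job is removing copper carried over from the medium.

1. Use uncolored tubes from one lot. Ideally, soak them overnight in 5% trace-metal-grade nitric acid, rinse thoroughly with ultrapure water and dry covered. Avoid glass and wear powder-free gloves.

2. Record each culture's cell count or OD600 and the volume harvested, then spin at 3,000 g for five minutes at 4 °C.

3. Wash twice in 10 mL of ice-cold 1 mM EDTA, pH 8, to remove surface copper, then twice in ultrapure water. Resuspend fully, work quickly and keep the timing consistent.

4. Move to a fresh tube for the last wash, leaving behind copper adsorbed to the plastic. Recount a small aliquot now, since cells lost in washing would skew normalization.

5. Remove all liquid and freeze at −20 °C. If you want results per dry weight, dry larger parallel pellets, as yours will weigh only a milligram or two.

6. Submit the pellets frozen, with three cell-free tubes taken through every step, samples of the medium and final wash, and unsupplemented control cells if available.

Include a list of sample IDs, cell numbers and copper concentrations in the medium. Please confirm tube size with us before harvesting, since digesting in the same tube avoids a transfer.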